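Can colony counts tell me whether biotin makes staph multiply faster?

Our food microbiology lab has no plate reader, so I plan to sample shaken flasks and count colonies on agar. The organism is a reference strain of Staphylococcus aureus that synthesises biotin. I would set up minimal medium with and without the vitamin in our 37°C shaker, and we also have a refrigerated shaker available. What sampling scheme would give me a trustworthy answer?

Counts will work, but put your main pair of flasks in the refrigerated shaker at 30°C. That matters more than the sampling scheme. At 37°C, the cells' own biotin production may not limit growth, so both flasks can multiply equally fast however carefully you count. At 30°C, supplied biotin can increase the rate by something like half.

1. Plan pairs of flasks at 30°C and 37°C, and add a warmer pair later if you can. If you can manage only one temperature, choose 30°C.

2. Strip any trace biotin from the medium with immobilised streptavidin, then remove the resin. Even a few nanomolar can satisfy the cells. Add 4 nM biotin to one flask of each pair.

3. Wash an overnight culture and dilute it to the equivalent of OD600 0.0001, so that little vitamin comes along with it.

4. Include a biotin synthesis mutant if you can get one. It should multiply only in supplemented medium.

5. Schedule around the slower flask, using time = lag + doubling time × log2(target count/starting count). Doublings will take hours, so allow around 40 hours at 30°C. Sample every two or three hours through enough of the exponential phase to get several points.

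6. Vortex each sample consistently, because staphylococci clump. Plate serial dilutions and incubate all the agar plates alike, since the flask temperature is the one being tested.

7. Plot ln(CFU/mL) against time and fit the linear stretch. The doubling time is ln2/slope. Avoid relying on final counts, because the slower culture may catch up.

This pattern is not consistent across labs, so test it in your strain and medium on at least three separate occasions. If the mutant control works but your reference strain shows no gap, explore another temperature before deciding that biotin does nothing. Quote each doubling time with the medium and flask temperature.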